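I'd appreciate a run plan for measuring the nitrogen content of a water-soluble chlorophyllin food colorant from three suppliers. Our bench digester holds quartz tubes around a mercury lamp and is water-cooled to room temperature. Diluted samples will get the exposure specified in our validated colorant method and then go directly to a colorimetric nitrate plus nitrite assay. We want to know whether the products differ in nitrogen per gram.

Your usual procedure is the right one. Irradiation is worth reconsidering when it comes before a separate, heated persulfate oxidation that might do the whole job. That is the case for pure vanadyl octaethylporphine, whose nitrogen goes almost entirely to nitrate in 0.05 M K2S2O8 and 0.5 M NaOH with no UV. Your tubes stay at room temperature and go directly to the assay, so the lamp is what powers the digestion.

1. Weigh replicate portions of each product on the same moisture basis. Dissolve them in low-nitrogen water and dilute into your method's working range, recording all volumes.

2. Prepare blanks from the same water and any reagents the method calls for. Include your normal organic nitrogen control and a nitrate calibration series.

3. Start the cooling water, close the shielding, and let the lamp reach steady output.

4. Load equal volumes in clean quartz tubes, following the digester's safety instructions. Spread each supplier's replicates around the rack so that position cannot masquerade as a product difference.

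5. Give samples, blanks and controls the full specified exposure.

6. Measure nitrate plus nitrite, and confirm that the control falls within your usual recovery limits.

7. Subtract the blank concentration from each sample concentration. Multiply by the dilution factor and the original solution volume, then divide by the mass weighed. With concentration in mmol per L, volume in L and mass in g, multiplying that result by 14.01 gives mg N per g.

8. Compare the supplier means against the variation among independently weighed replicates.

Run all three products this way, with the lamp on for the entire digestion.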